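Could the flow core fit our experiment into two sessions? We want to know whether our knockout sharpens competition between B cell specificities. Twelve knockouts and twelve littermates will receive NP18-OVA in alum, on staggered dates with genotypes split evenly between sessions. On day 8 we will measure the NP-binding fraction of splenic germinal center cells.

Drift between sessions is the usual concern, but your even split takes care of that. What affects the booking is that you seek an increase under conditions that already give a nearly maximal outcome. Such outcomes barely register underlying change. Phage plaque counts, for instance, can understate bacterial defenses, probably because a plaque still forms when each infection yields fewer progeny.

Your NP fraction is similarly insensitive. With 18 NP per OVA, NP binders overwhelm OVA binders in normal mice, so a real competition phenotype could vanish.

Please book a wild-type pilot first, using about 3 and 9 NP per OVA. Find one conjugate where OVA leads and one where NP leads, with the minority clearly measurable. Then schedule both genotypes with both conjugates, allowing two tubes per spleen for NP-PE and PE-labeled OVA tetramer. We will check whether the dominant-to-subdominant ratio rises in knockouts under each.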